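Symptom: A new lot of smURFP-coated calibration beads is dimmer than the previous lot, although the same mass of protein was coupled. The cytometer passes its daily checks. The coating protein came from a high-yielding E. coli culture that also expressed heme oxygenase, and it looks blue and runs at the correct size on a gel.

The usual remedy is to couple more protein, which assumes that every batch carries equal pigment. Heavy induction can leave most chains without biliverdin, probably by outrunning its supply. Remake the protein with tenfold less inducer. Compare batches by denaturing intact-protein LC-MS, taking occupancy as holo/(apo + holo), where holo is 583 Da heavier. Aim well above half, since both dimer sites can fill. For nearly full loading, treat the weakly induced batch with tenfold excess biliverdin and repurify. Supporting evidence is limited, so verify every lot before coupling.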